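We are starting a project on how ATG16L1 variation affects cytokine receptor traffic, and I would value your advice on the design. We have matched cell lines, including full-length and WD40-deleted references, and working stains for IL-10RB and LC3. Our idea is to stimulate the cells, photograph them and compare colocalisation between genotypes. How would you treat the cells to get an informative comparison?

A still image records how long receptors linger with LC3 as well as how often they arrive. IL-10RB apparently lingers very little, so stimulation alone can hide real genotype differences.

I would give every line bafilomycin A1 first, at 75–100 nM for one to two hours, followed by 30 minutes with the drug plus about 50 ng/ml IL-10. Some WD40-dependent responses are abolished by this inhibitor, but this one is brought into view. The supporting evidence is narrow, so pilot your two references and keep the shortest exposure that clearly distinguishes them.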